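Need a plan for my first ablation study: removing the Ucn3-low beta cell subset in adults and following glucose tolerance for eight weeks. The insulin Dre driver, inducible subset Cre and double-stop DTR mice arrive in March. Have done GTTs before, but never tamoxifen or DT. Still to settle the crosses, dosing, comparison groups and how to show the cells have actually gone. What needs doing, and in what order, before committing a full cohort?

Start with a small ablation pilot while you breed up. First confirm what your Cre marks, since low Ucn3 cannot itself drive expression. These cells are only about 1 to 2% of beta cells, so glucose tolerance may barely change.

Cross Dre/+; DTR/DTR to CreER/+, giving one quarter triples, and allow about six months to reach experimental adults. Check whether the insulin driver carries a growth hormone minigene, which can alter islet function.

At eight weeks old, give tamoxifen in corn oil, 75 mg/kg intraperitoneally for five days, then wait three weeks. Pilot DT at 5 and 15 micrograms/kg daily for three days, with three or four mice per group. Include saline-treated triples and DT-treated littermates lacking each recombinase. Freeze single-use DT aliquots, and monitor weight and glucose daily, because hyperglycaemia suggests leaky DTR in ordinary beta cells.

Collect pancreas three days after dosing and at eight weeks, since the subset may refill. Count insulin-positive, Ucn3-low cells blind across at least 50 islets per mouse, and measure beta cell mass. Reporter loss alone misses unlabelled survivors.

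Proceed with the lowest dose giving roughly 80% depletion without wider loss. Compare triples given DT, triples given saline and Cre-negative littermates given DT, all after tamoxifen. Make sure those littermates carry both Dre and DTR, because insulin Dre leaves ordinary beta cells behind a single stop, and any leak could pass for an effect of losing the subset. Your allele may be tight, but recheck beta cell mass in this group if you extend dosing. Budget 10 to 12 per group per sex, refined from your GTT variance, and test before DT and at weeks two, four and eight.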